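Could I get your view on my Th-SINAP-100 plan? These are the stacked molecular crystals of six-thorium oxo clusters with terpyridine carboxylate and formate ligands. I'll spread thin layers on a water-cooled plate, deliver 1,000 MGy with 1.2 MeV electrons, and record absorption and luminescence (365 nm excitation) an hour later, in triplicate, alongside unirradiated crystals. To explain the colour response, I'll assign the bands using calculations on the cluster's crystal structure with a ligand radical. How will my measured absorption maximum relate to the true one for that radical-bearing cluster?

Your spectrometer responds to any absorber in the layer, so what matters is what survives 1,000 MGy. That dose is 10⁹ J/kg, and the crystals hold roughly 3 mol of ligand per kilogram. Even a low damage yield of roughly 0.01 µmol/J, plausible for a resistant aromatic, gives 10 mol of chemical events per kilogram. Keeping 90% of the ligands intact would require a yield some thirty times lower still. Stacking offers some protection, but formate and carboxylate links are vulnerable, and cooling does not prevent radiolysis.

I would expect extensive decarboxylation, cross-linking and loss of crystallinity. The products would probably absorb broadly, look brown and have altered or quenched luminescence, even with none of your proposed radical present. They could also give an EPR signal, and the unirradiated control would not expose the mistake.

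Your measured maximum, if one is resolved, will therefore have no dependable relation to that of the intact radical-bearing cluster. It will mostly describe degraded material, and agreement with the calculation could be accidental. Run a dose series from the kGy range to a few MGy, checking powder diffraction, infrared spectra and ligand recovery. Assign only bands that keep their position and grow with the EPR signal while the structure remains intact.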